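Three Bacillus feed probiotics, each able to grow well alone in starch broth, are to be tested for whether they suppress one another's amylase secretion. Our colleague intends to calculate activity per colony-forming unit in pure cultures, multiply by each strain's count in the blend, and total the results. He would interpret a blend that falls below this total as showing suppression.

This baseline can suggest suppression where there is none. Amylase activity in such strains generally levels off as counts rise, so a strain that doubles its numbers need not contribute any more activity. Scaling by counts gives several times the error of simply adding pure-culture rates.

Since all three strains grow independently, he should calculate the expected activity as A + B + C, using their unweighted pure-culture rates under matching conditions. He should compare replicate blends with that total and pursue suppression only if they consistently fall short.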